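An unexpected singly hydroxylated arginine in a mass spectrum invites the verdict that an enzyme is unselective. It may instead be debris from the doubly hydroxylated product, which decays on standing. No-enzyme controls miss this because they never contain that product. Any waiting sample can change unnoticed if its control lacks the ingredients for the change.

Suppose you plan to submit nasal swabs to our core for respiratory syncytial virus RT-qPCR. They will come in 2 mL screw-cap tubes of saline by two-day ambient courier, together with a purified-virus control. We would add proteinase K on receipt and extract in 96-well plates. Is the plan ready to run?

Your RNA is the perishable product, although its probable attackers are nasal RNases. Your control contains no nasal fluid, so it could pass while patients' swabs read low or negative.

Since prompt analysis is impossible, we recommend piloting tubes filled beforehand with 1 mL of nuclease-free water and 0.4 mg/mL proteinase K. They keep for two weeks on a shelf. Limited evidence supports three days of room-temperature RNA stability for SARS-CoV-2, but your virus needs its own check. Spike both tube types, with and without pooled nasal fluid, and hold them for zero, one and three days at your worst courier temperature. We will heat the enzyme tubes unopened at 37°C and 75°C, for 30 minutes each, treating them as infectious until inactivation is validated, and compare Cq values.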